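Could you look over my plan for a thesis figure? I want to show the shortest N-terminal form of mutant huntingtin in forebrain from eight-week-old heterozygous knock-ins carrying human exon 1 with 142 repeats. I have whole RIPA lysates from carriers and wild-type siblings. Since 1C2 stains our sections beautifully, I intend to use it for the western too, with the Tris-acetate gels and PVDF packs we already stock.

Switch to mEM48, initially at 1:50, and transfer onto nitrocellulose. Good section staining does not mean 1C2 will find the endogenous exon 1-sized fragment on blots, even with your expansion, and PVDF risks losing it. mEM48 shows the soluble protein plus aggregates, provided you transfer the top of the gel. Your Tris-acetate system may place the band around 100 kDa, versus 50 kDa on Tris-glycine gradients, so identify it using exon 1 transgenic lysate of comparable repeat length. Other groups have had mixed outcomes, so try your original conditions alongside, with wild-type lanes on each blot.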